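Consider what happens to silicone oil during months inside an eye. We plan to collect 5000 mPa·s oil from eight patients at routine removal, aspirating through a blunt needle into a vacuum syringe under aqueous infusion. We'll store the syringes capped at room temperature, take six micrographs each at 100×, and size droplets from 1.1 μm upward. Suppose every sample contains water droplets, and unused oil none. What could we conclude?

The obvious reading is that water became dispersed in the oil during its months in the eye, since every patient's sample has droplets and unused oil has none. But only the patients' oil has been pulled through a needle alongside infusion fluid, so we must ask whether collection could make the droplets.

It could. Oil this viscous needs strong suction, and water, thousands of times less viscous, readily enters whenever it reaches the tip. Shear in the needle can draw that water into threads that break into droplets. Very little is needed: one microlitre would make roughly two million droplets 10 μm across. Such small droplets would barely settle in this oil during storage. Cooling from eye to room temperature could add more by bringing dissolved water out of solution. All eight samples share this handling, so their agreement cannot tell us when the droplets formed, and neither can size alone.

We would need to put unused oil briefly into a model eye at body temperature, remove it with the same infusion, needle and vacuum, and store and image it identically. Where surgically feasible, we should also take a sample before the infusion starts and examine it promptly while warm. Droplets in those early samples, clearly exceeding the handling control, would support formation in the eye.

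As planned, we could conclude only that the collected oil contains water droplets, without knowing whether they were there before we removed it.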